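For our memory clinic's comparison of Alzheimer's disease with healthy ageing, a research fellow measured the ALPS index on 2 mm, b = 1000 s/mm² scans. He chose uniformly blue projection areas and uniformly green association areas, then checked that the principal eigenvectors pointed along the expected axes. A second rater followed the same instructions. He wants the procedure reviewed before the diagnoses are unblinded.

A voxel's colour and principal eigenvector describe only its dominant fibres. A smaller left–right population can pass both checks, barely alter FA, and still increase Dxx. Both raters would share that error.

In a simple model, the index gains f × (r − true ALPS), where f is the crossing fraction in both regions and r is those fibres' axial-to-radial diffusivity ratio. With f = 0.1 and r = 4, a true 1.40 reads 1.66. Degenerated brains may carry less of this bias, exaggerating the apparent deficit.

While still blinded, he should calculate the middle-to-smallest eigenvalue ratio, λ2/λ3, and turn the colour map black above 1.8. After confirming that this empirical limit separates known crossings from coherent tracts, he should place fresh 2 × 2 voxel regions in both bands bilaterally, clear of blackened areas and lesions.

The paper should show the original and revised indices together. It should also acknowledge that shallow crossings escape this screen, that some reduction is built in, and that glymphatic interpretation remains unvalidated.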